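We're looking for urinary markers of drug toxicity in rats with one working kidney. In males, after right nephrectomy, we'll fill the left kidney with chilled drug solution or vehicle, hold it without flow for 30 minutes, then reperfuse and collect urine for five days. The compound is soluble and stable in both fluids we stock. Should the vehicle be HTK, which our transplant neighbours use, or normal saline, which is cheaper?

Precipitation is what most people would ask about, but your compound stays dissolved in either. I'd focus on the fact that your vehicle won't be diluted into the circulation as an injection would. It will displace the blood and become the cells' environment while they have no oxygen supply. A liquid that is harmless in passing can be damaging in that role, probably because failing pumps let sodium and water accumulate with little buffering available.

With saline, then, your vehicle controls could develop tubular necrosis and shed injury markers of their own. A modest drug signal might disappear in that background, or a compound that only aggravates existing damage might look toxic by itself.

I'd choose HTK, a preservation solution, at 4 °C. Chilling doesn't make saline safe, even for half an hour. It can cause more severe and prolonged injury than clamping a warm, blood-filled rat kidney, and is about equally harmful at 4 and 15 °C. HTK causes less injury, particularly at the lower temperature, though you shouldn't assume that it causes none.

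The evidence is limited and labs don't all agree, so run both vehicles without drug first. Include shams and unflushed clamp controls, and keep every ischemic period at 30 minutes. Measure creatinine at baseline and on days 1, 3 and 5, and score necrosis on days 3 and 5. Shams should stay normal, and clamp-only rats should be recovering by day 3.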